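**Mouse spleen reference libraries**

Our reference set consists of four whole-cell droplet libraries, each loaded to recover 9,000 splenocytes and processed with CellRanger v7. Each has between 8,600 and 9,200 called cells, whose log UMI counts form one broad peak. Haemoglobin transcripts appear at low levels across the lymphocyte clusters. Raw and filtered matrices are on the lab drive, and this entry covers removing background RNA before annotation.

1. Check the calls against loading. SoupX can greatly overestimate contamination when CellRanger accepts thousands of surplus, nearly empty barcodes, which show up as a separate low-UMI peak. These libraries match their target and have no such peak, so keep the automatic calls. Using `--force-cells` would gain nothing, and there is no trough at which to cut.
2. Cluster each filtered matrix. Pooling similar cells helps SoupX recognise where a marker should be absent.
3. Load each library's filtered counts, cluster labels and complete raw matrix into SoupX. Keep the four separate, because each suspension has its own background, which is learned from its empty droplets.
4. Run `autoEstCont` and read the result before going on. Whole-cell preparations commonly fall within 0–10%, and a much larger figure needs explaining before anything is subtracted.
5. Apply `adjustCounts` and save the output beside the original counts, so that the correction can be reviewed.
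6. Compare expression before and after. Haemoglobin should fall in lymphocytes while their own markers persist, as expected when only background has been removed. Then proceed to annotation.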